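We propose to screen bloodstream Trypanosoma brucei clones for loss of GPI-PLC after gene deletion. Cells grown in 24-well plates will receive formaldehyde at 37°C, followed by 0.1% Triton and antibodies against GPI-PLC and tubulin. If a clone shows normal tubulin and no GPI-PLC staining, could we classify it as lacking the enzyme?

**Review.** This screen infers absence from failed binding in a cross-linked sample, where a hidden target would score identically. Amyloid fibrils grown with an amphipol can likewise go nearly undetected by dye, possibly because the polymer coats them. Here the covering is the variant surface glycoprotein, and even unmodified clones would pass as knockouts.

Fixation at 37°C makes GPI-PLC undetectable, probably by cross-linking that coat into a barrier. Triton doesn't reverse this, and tubulin stains regardless. Please chill the cells first in five volumes of ice-cold buffer with glucose, wash at 4°C, and fix in 3% paraformaldehyde at 0°C for 10 minutes. Score dark clones only when parental cells processed alongside show the flagellar line.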